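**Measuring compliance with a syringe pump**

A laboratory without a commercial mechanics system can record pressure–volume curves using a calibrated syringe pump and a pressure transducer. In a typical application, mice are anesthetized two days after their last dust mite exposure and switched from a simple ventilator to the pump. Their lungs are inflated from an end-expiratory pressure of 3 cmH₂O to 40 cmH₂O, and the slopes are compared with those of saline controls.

On this apparatus too, the starting state matters. Partial curves show a deficit near 6%, against roughly 35% for curves begun from airless lungs, so a negative result cannot demonstrate normal compliance.

Degas first, as a terminal step under deep anesthesia: ventilate with pure oxygen for about five minutes and close the stopcock for five. Pump slowly to 40 cmH₂O, withdraw to −10, and calculate ΔV/ΔP at about 3–7 cmH₂O during deflation, correcting for gas compression. These effect sizes rest on limited evidence, so pilot the procedure on your own leak-tested rig.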